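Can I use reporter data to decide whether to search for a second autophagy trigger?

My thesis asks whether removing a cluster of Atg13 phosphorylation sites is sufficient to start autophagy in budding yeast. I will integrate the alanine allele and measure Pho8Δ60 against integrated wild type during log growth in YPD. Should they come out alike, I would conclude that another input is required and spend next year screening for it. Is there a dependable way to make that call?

Similar readings would not justify that screen, because an active allele can give very little signal in fed, dividing cells. First take both strains at OD600 0.3, treat them with 200 mM hydroxyurea (HU) for four hours, and compare activities. Include untreated and nitrogen-starved portions, and follow OD.

Is that certain to expose an active allele? No. HU strongly raises the signal of plasmid-borne Atg13-44A, apparently in synthetic medium, with wild type unchanged. Integrated Atg13-44A shows no visible increase in YPD, and whether HU reveals one is unsettled. Faster division may mask it, or medium or gene dosage may truly lower autophagy. So test a matched plasmid pair in synthetic medium too.

A flat result with working controls means only no detectable induction in those conditions. A mutant-only rise keeps sufficiency in play without proving it or measuring untreated flux. Reduced dilution by growth is the probable cause, but HU stress could itself be your second input. In that case, compare autophagic bodies in untreated pep4Δ strains. Put the screen on hold until these comparisons are done.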